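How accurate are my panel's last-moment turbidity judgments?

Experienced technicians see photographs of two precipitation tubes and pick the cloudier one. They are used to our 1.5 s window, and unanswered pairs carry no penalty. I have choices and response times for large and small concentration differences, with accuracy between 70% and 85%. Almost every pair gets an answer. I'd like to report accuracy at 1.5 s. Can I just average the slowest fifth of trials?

People who have learned a time limit can accept less and less evidence as it approaches, even if overrunning costs nothing. Their final answers then rest on almost no net evidence. Expect an early peak and a gradual fall to roughly 50% at 1.5 s, including for your large differences.

Your slowest fifth contains many earlier, better answers, so it will flatter the endpoint. A truncated fixed-bound diffusion model can also overshoot, by something like 20 percentage points. Do this instead.

1. Count unanswered pairs per technician and difficulty.

2. For each, fit single-trial correctness against response time (RT) using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Require b1 ≥ 0 to absorb premature guesses. Try a grid of breakpoints a and keep the one minimizing squared error.

3. Calculate p at RT = 1.5 s and report the panel mean with its confidence interval.

4. See whether a steep decline, a near-chance endpoint and scarce omissions all occur. Variation in evidence quality between trials (drift variability) also produces a decline, but enough of it to approach chance would leave too many pairs unanswered.

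5. Fit a fixed-bound model and another that adds an identical rising urgency signal to both accumulators. Give both drift variability. Estimate the signal's offset and shape, because it may climb steadily instead of surging at the end.

6. Judge the models on predicted omissions and late accuracy as well as BIC. The few late trials barely affect the likelihood.

The evidence for this comes from practised adults judging motion, and results across labs are mixed, so treat it as a prediction to test on your tubes. Your endpoint is partly extrapolated. Make sure the RT tail has no final spike, and run the same regression on simulated fixed-bound data. If those also reach chance, your endpoint cannot distinguish the explanations.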